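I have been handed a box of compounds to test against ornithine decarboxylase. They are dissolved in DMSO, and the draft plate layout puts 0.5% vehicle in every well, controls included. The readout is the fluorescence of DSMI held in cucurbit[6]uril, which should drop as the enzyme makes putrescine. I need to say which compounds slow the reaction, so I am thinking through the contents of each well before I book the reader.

That vehicle works out to 70 mM, against a micromolar reporter. DMSO binds cucurbit[6]uril weakly, but at such an excess it will evict the dye. The fraction of signal left is roughly 1/(1 + DMSO%/0.056), so I would keep a tenth. My matched controls would simply be equally dim.

I need about 0.005% or less at the read. That figure rests on little evidence, so I will titrate DMSO against the complex, with and without saturating putrescine, and against dye alone.

Whatever dissolves in water gets a fresh aqueous stock and a continuous trace. For the rest, I will run reactions without reporter, dilute timed aliquots at least 100-fold into it, and read promptly. Will I still see product? From 50 µM ornithine I get at most 0.5 µM putrescine after dilution, so I need standards with matching substrate and solvent first.

Before trusting any hit, I want enzyme-free vehicle wells nearly as bright as solvent-free ones, a similar drop in both on adding putrescine, and no dimming from the compound alone.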